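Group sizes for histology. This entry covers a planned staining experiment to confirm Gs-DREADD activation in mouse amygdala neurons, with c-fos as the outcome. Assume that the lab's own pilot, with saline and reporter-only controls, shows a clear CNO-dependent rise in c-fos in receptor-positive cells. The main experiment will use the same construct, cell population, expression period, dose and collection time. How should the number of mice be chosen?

Size the experiment on the pilot's c-fos difference.

1. Confirm that the conditions match. A working Gs-DREADD can leave c-fos flat, as it does in AgRP neurons at two hours while phosphorylated CREB rises, but your pilot validates c-fos in this preparation.

2. Take the CNO-minus-saline difference, d, and the standard deviation, s, from per-mouse percentages, because mice are the independent units.

3. Allow about 16s²/d² mice per group for 80% power at a two-sided 5% level. Add a few, since small pilots give rough estimates, and proceed with c-fos.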